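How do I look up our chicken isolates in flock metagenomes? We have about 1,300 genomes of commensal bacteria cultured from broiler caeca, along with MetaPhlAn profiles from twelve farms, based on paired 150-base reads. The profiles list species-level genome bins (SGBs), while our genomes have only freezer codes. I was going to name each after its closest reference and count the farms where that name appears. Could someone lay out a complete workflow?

The closest reference gives you only a provisional name. MetaPhlAn works from marker genes and may call the same organism something else, sometimes for every isolate in a bin. A bacterium present on all your farms could then seem absent. Inspecting weak hits or adding a second whole-genome tool cannot tell you what the profiler will print, so test it directly.

1. Run FastANI against each SGB's centroid, or a representative where there is none, from the release used for your profiles.
2. Provisionally accept the top hit if identity exceeds 94% and matched fragments divided by total query fragments exceeds 30%.
3. Select all failures and three to five random genomes from every bin, even bins with near-perfect matches.
4. Simulate paired 150-base reads from each genome separately at tenfold coverage, for instance with ART's HiSeq 2500 model.
5. Profile them using the same version, database and settings as the farm samples. Expect one dominant SGB. Several sizeable hits suggest contamination or ambiguous markers.
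6. Cross-tabulate the two labels and keep agreements. When all tested members give the same alternative, move the whole bin to that label. When results are mixed, profile all members and decide one by one.
7. Rescue the FastANI failures by giving them their MetaPhlAn label. Leave out genomes that neither tool assigns.
8. Record both labels and the final one. Join using MetaPhlAn's exact identifier, with any group suffix.

Afterwards, revisit anything you cultured often but never see on a farm. If MetaPhlAn misses it in its own simulated reads, report its abundance as unknown.

The cutoffs are working choices from human gut bacteria, and the number sampled per bin is untested. No general mismatch rate is established, so use your cross-tabulation to measure it for chickens. Relabelling makes your tables compatible, but it does not settle which taxonomy is right.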